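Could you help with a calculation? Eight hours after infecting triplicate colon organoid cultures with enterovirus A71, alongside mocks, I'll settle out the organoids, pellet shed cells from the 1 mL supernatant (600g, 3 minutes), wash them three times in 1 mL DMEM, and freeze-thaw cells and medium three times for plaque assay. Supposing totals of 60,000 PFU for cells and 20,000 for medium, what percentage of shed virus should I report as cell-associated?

Report 75% as cell-associated. The total infectious virus recovered from the shed material is 60,000 + 20,000 = 80,000 PFU, and 60,000 divided by 80,000 is 0.75. The remaining 25% is free in the medium, giving a ratio of three to one.

The one thing that could seem to inflate this figure is free virus staying with the pellet, but your washes take care of that. A spin at 600g for 3 minutes brings down cells and is far too gentle to sediment particles about 30 nm across, so free virus is carried over mainly in the liquid left behind. Suppose, as a rough estimate, that you leave 50 µL each time. The first pellet would retain about 1,000 of the medium's 20,000 PFU. Each 1 mL wash dilutes that about twentyfold, leaving roughly 50 PFU, then 2 or 3, and finally less than one. Even leaving 100 µL every time would carry over only about 2 PFU, against 60,000 in the cell fraction.

To pull the true figure down even to 70%, about 4,000 PFU of free virus would have to survive in the pellet, which is over a thousand times those estimates. Any virus bound firmly enough to the cells to stay through three washes properly counts as cell-associated. Both fractions also go through the same three freeze-thaw cycles, which a non-enveloped enterovirus tolerates well, so their totals can be compared directly.

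Calculate the percentage separately for each of your three cultures, then give the mean and standard deviation, with the mocks confirming that neither fraction produces plaques without infection. With the numbers you suggest, you could write: "At 8 hours after infection, 75% of the infectious virus recovered from the supernatant was associated with shed cells."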